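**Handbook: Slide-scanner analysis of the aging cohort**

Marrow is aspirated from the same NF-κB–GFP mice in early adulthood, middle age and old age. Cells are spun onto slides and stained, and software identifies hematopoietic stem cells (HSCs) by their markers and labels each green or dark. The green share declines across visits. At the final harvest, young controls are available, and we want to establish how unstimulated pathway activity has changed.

1. Determine the direction of change from endogenous readouts in fresh marrow. Use phospho-p65 (Ser536) in pooled Lin− Sca-1+ c-Kit+ (LSK) cells, and HSC Il6 mRNA, surface IL-6R and TLR4. These can climb as green cells become rarer, because the scanner may miss dim cells and excludes any that differentiated after activation.
2. Score multipotent progenitors separately. A shortfall specific to old HSCs fits selective departure.
3. Split LSK cells from each age between plain medium and LPS (200 ng/ml) plus Pam3CSK4 (1 µg/ml), then image at eight hours. Weak induction would point to reporter silencing or a signaling defect.
4. Seed methylcellulose with 500 sorted green or dark HSCs per age, transferring 5,000 cells on day twelve. Calculate 1 − (green-derived / dark-derived secondary colonies), because slides cannot reveal lost self-renewal.
5. Record reduced signaling only if the endogenous readouts fall. If they rise, intact induction and a larger deficit in old mice support depletion of activated HSCs. Treat this as provisional, since support comes from a single reporter line and departure needs confirmation by fate tracing.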